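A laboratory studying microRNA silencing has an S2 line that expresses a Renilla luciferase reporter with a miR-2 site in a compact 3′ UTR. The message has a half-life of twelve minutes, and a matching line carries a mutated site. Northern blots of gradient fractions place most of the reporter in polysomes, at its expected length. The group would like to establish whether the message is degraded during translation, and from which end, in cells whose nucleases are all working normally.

Shut off transcription for about one half-life, and then freeze the ribosomes with emetine. Leaving transcription on gives a brighter blot, but the extra signal is mostly fresh, intact mRNA, beside which decay intermediates are easily overlooked. A brief shutoff catches existing molecules partway through destruction with no replacements arriving.

The interval matters most. The full-length fraction remaining after time t is roughly 2^(−t/half-life), so twelve minutes costs half of this reporter, whereas forty-eight minutes costs about 94%.

1. Add actinomycin D to 5 µg/mL. There is no need to slow elongation beforehand.
2. After twelve minutes, add emetine to 100 µg/mL, leaving the first drug in place. Emetine irreversibly prevents ribosome runoff.
3. Harvest ten minutes later and lyse in hypotonic buffer containing 0.2% Triton X-100.
4. Clear the extract and fractionate it on a 15–40% sucrose gradient.
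5. Blot the fractions and probe separately for the 5′ and 3′ parts of the coding region. Decay running 5′ to 3′ behind ribosomes leaves shortened polysomal species that bind only the 3′ probe.

Support for this enrichment is qualitative and comes chiefly from one reporter, so also try a shorter interval and emetine alone. Keep the condition with the best ratio of fragments to full-length RNA that still gives adequate signal.

Confirm that actinomycin D leaves the polysome absorbance profile unchanged. In a parallel culture, replace emetine with harringtonine at 2 µg/mL for five minutes, which should move actively translated mRNA to lighter fractions. The mutated-site line should yield far fewer fragments.

Because the fragments have been deliberately enriched, their abundance gives neither steady-state levels nor decay rates. Take care with other transcripts, too. Long UTRs make fragments hard to resolve, and the procedure is untested for stable mRNAs, where a prolonged shutoff could disturb translation.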